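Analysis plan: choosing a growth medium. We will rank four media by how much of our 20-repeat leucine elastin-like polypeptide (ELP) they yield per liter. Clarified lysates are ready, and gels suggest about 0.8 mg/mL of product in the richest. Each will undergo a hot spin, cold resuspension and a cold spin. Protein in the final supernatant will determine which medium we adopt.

Gentle cold mixing is customary, but short, hydrophobic ELPs can remain aggregated far below their assembly temperature, even when longer versions dissolve. The risk rises above roughly 0.4 mg/mL, so the cold spin could penalize our best medium.

We will therefore heat only until aggregation, spin promptly and chill immediately. Pellets will be resuspended below 0.4 mg/mL and bath sonicated on ice, initially for 30 minutes, before cold centrifugation. Because findings differ between laboratories, we will check each cold pellet and supernatant on a gel before ranking the media.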